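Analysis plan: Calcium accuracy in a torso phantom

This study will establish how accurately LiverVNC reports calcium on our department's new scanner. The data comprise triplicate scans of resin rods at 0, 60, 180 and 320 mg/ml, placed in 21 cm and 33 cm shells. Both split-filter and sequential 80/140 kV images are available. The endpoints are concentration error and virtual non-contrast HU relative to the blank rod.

Before predicting bias, we will determine the ratio, the slope of low-energy against high-energy HU, for each shell and mode. Greater diameter can raise it sequentially yet lower it under split filtration. Primary processing will use these matched ratios with the iodine beam-hardening correction disabled, because that correction overadjusts calcium for size. If enabled at torso size, it would probably leave calcium unsubtracted and understate sequential concentrations by about one fifth, while split-filter values could saturate high or low. These expectations have limited support, so a secondary analysis will check them with the correction enabled.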